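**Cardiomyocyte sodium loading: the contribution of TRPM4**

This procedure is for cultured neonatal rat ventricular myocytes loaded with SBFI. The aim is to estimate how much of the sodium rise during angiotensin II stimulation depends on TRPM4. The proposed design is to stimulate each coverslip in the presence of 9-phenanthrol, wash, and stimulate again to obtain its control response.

A quick subtraction of those responses could count an optical artefact as sodium. 9-Phenanthrol overlaps SBFI's spectrum and washes out incompletely, compromising the control too.

1. Use parallel coverslips, so controls never meet the drug.
2. In one session, run matched solvent, angiotensin II, blocker alone and the combination, at the planned blocker dose and two lower ones. Blocker alone matters most. In HGT-1 cells, the TRPM5 blocker TPPO at 500 μM raises the signal enough to hide a real contribution, and myocytes may have shifts of their own.
3. Image dye-free coverslips at each dose to expose spectral overlap.
4. Reject doses that move baseline or background. You need not identify a shift's source to reject the dose.
5. If a remaining dose should still block TRPM4, compare combination minus blocker with agonist minus solvent, treating a reduction as supporting evidence.
6. If none remains, silence TRPM4 with siRNA, which keeps the drug out of the measurement. Verify the knockdown and base your estimate on comparison with mock and non-targeting controls.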